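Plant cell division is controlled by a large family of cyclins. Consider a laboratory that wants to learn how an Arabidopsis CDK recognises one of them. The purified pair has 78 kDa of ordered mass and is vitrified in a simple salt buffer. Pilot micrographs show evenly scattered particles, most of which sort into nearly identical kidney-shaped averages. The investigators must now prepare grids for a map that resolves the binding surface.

Each particle image supplies one central slice of the molecule's Fourier transform, so a reconstruction needs many different views. Nearly identical averages imply nearly coincident slices, and the density will blur along the viewing axis however many images are added. Tilting supplies only part of the missing information, at the cost of a longer path through ice.

Orientation is therefore best addressed before vitrification. The complex is diluted to 0.4 mg/mL and mixed on ice with 200 µM of the 21-residue, lysine-rich additive peptide resembling the amino terminus of cyclin B1. Treated and untreated samples are frozen on holey gold. At least 500 movies of each are classified and refined in three dimensions, and their angular distributions and directional resolutions are compared. Full collection is reserved for grids with well-spread views and streak-free density.

Favourable kinase–cyclin samples can reach about 2.3 Å, but the supporting evidence is sparse, and only the control will show whether a plant complex benefits. Unexplained features on the binding surface or in substrate grooves must be assessed as possible additive.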